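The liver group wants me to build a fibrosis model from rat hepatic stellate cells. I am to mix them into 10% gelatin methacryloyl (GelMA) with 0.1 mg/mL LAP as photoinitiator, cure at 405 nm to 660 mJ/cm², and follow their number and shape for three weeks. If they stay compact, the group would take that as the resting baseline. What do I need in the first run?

I know that LAP with this light kills and arrests human and mouse pancreatic stellate cells. Whether rat liver cells share that sensitivity is unsettled, but if they do, our baseline would be an injured culture.

I'll split the batch. Half will get the antioxidant N-acetylcysteine, 5 mM in medium from a pH 7 stock, for two hours at 37 °C. Both halves will get three buffered saline washes before harvest and embedding. On days 1 and 7, I'll compare live/dead staining, cell number and spreading.

My benchmate asks, "Can you count on that for three weeks? And what if it doesn't help?"

No, I can't. Even in pancreatic cells the rescue is partial and established for just a week, so I'll stain again on day 21. If both halves struggle, I'll test LAP, light, both and neither without gel. Damage from the pair alone means trying gentler curing or collagen and rechecking, while four healthy cultures implicate the gel or my handling. If pretreatment helps, I'll keep it and confirm that the cells can still activate. If both halves thrive equally, I'll embed directly.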